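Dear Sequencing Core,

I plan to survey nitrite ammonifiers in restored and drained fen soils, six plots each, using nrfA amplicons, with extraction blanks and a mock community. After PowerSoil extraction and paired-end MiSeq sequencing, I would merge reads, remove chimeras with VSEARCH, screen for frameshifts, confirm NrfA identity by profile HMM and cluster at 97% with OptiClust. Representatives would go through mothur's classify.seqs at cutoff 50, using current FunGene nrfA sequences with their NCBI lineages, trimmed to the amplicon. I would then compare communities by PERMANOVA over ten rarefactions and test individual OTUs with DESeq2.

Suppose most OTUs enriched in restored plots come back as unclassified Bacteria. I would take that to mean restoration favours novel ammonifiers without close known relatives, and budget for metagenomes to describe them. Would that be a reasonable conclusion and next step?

Let's trace the ways a sequence could end up labelled unclassified Bacteria. It could be an artefact or an unrelated cytochrome, but chimera removal, frameshift screening and the profile HMM make that unlikely for most enriched OTUs. It could be a reagent contaminant, which the blanks should reveal. An overly strict classifier is also a weak explanation, because a cutoff of 50 is permissive and the references are trimmed to the amplicon.

Now we come to the reference labels. FunGene draws on public sequence records, which include environmental clones deposited as uncultured bacterium, with no useful lineage below the domain. The classifier learns those labels along with the informative ones. If our fen sequence best matches such a clone, it can inherit that empty lineage, or its bootstrap votes can split between the clone and a named organism. We could therefore get unclassified Bacteria even when a close, cultured relative sits in the same database. A mock community of familiar strains could classify perfectly without exposing this.

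We should also remember that this classifier compares short nucleotide words and reports consistency of assignment, which does not measure distance to the nearest relative. Synonymous substitutions can hide similar proteins, and horizontal transfer of nrfA can split votes between phyla. The PERMANOVA and DESeq2 comparisons would still stand, since neither needs taxonomic names, but the claim of novelty depends entirely on what the missing name means.

I am fairly confident that this result alone would risk mistaking poor annotation for new organisms, so we should make two changes before budgeting for metagenomes. First, we should reclassify against references with resolved lineages, including isolate genomes and well-classified metagenome-assembled genomes. Second, we should place the translated OTUs in a tree with those references and compare nearest-neighbour identities for enriched and other OTUs. If the enriched ones remain unusually distant, we have reasonable evidence of novel NrfA lineages, and metagenomes become a sensible way to identify their hosts.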